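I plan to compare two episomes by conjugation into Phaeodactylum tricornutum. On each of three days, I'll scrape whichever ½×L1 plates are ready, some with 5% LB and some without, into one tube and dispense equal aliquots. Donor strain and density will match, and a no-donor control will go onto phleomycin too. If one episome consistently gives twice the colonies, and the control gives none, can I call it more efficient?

Spontaneous resistance is the obvious worry, but a blank control would dispose of that.

Your recipients have mixed pasts, though, and cells can bring their upbringing into an assay. A probiotic E. coli that dies in serum after rich broth can, for unknown reasons, multiply there after minimal medium. Likewise, growth with 5% LB roughly doubles both this diatom's harvest and its exconjugants per cell, even with a few bacteria present.

To imitate a vector effect, however, history must differ between the groups. Both of yours come from one tube, so each episome meets the same mixture. Run the matings as planned, compare within each day, and read a consistent doubling as better performance by that episome under your conditions.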